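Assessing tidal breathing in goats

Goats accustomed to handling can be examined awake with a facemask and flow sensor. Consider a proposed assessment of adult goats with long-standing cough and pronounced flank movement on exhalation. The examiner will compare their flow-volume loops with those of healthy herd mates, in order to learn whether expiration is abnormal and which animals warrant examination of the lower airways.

Read every loop together with its flow-time and volume-time plots, and quantify how the breath is distributed over time. A loop displays flow according to the air moved, so a lengthy period in which little air moves shrinks almost to a point. Small dogs with severe bronchomalacia and expiratory effort show the consequence. They exhale quickly and then spend about three quarters of expiration in a low-flow tail, yet their loops lack the scooping or flattening expected of obstruction. Whether goats behave likewise is unsettled, so assume that an unscooped loop leaves obstruction open.

Begin by giving the animal several minutes in a quiet place with the mask fitted snugly. Keep the head neutral, and use a calibrated pneumotachograph of appropriate size, sampling at 200 Hz. Select 5–10 repeatable breaths free of artifacts. Where a tail appears doubtful, reposition the mask, reset the flow zero and make another recording.

The first index is the low-flow fraction. Locate the expiratory peak and follow the trace until flow passes below 25% of that value. The time from this crossing to end expiration, divided by the entire expiratory time, gives the fraction.

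The second index is the volume-time area. Integrate flow so that the curve starts at tidal volume and finishes at zero. Divide the area beneath it by the rectangle formed by tidal volume and expiratory time, then multiply by 100. Perfectly even emptying gives 50%, while early emptying followed by a tail gives less.

The provisional canine flags are a fraction above 0.14 or an area of 31% or less, but the reference for these goats should be their healthy herd mates. Tabulate both indices for the two groups, report a higher fraction and lower area as abnormal emptying, and use bronchoscopy to look for airway collapse in the coughing animals regardless of scooping.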